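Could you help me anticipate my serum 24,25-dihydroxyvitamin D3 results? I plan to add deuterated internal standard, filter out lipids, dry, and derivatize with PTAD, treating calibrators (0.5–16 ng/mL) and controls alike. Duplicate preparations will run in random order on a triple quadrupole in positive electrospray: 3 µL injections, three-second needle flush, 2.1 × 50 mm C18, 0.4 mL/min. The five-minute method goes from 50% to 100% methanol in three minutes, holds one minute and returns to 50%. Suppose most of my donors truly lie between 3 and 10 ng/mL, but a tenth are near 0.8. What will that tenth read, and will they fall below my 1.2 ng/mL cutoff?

The deuterated standard corrects for losses during cleanup, incomplete derivatization and most ion suppression, while PTAD gives enough signal to measure this metabolite below 1 ng/mL. A sample at 0.8 ng/mL lies within your calibrated range, so it should read close to its true value.

With random run order and a short needle flush, I would consider carryover, since most low samples will follow a more concentrated one. To lift 0.8 to 1.2, the preceding injection would have to contribute 0.4 ng/mL. That requires 4% carryover from a donor at 10 ng/mL, or 2.5% from your top calibrator. A working autosampler with a needle flush typically carries over roughly 0.1% or less, which would add at most about 0.01 to 0.02 ng/mL. Even a poor 0.5% after the top calibrator would add only 0.08. The column is also unlikely to retain much, because the adduct elutes during the gradient and the minute at 100% methanol provides roughly three to four column volumes of wash. Your highest calibrator is only twenty times the concentration of these samples, which is too narrow a span for ordinary carryover to change their classification.

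That leaves normal imprecision. Assuming a coefficient of variation of roughly 10% at this level, a single preparation has a standard deviation of about 0.08 ng/mL, putting the cutoff five standard deviations away. Even at 15%, it is more than three away, and averaging your duplicates widens that margin further.

Your low tenth should therefore read about 0.8 ng/mL, with most results between roughly 0.65 and 0.95. They will fall below the 1.2 ng/mL cutoff, clearly separated from the donors at 3 to 10 ng/mL.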